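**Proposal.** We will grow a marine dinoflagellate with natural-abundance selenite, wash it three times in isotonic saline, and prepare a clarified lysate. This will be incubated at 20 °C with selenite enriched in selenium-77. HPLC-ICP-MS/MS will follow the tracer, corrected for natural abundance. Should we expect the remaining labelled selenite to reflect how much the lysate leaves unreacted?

**Review.** The saline wash caught my eye, because material stuck outside a cell is easily booked as its contents. In measurements of intracellular speciation, selenite that survives such washes makes conversion look less complete than it is.

For that to happen, some of the measured selenite must have sat outside intact cells, away from their chemistry. Your tracer is added after lysis and clarification, so it has no external pool. Any selenite carried over from growth has natural isotope ratios and is excluded by your correction.

I therefore expect the labelled peak to represent unreacted tracer, as you intend. Keep the saline washes and run the incubation as written.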